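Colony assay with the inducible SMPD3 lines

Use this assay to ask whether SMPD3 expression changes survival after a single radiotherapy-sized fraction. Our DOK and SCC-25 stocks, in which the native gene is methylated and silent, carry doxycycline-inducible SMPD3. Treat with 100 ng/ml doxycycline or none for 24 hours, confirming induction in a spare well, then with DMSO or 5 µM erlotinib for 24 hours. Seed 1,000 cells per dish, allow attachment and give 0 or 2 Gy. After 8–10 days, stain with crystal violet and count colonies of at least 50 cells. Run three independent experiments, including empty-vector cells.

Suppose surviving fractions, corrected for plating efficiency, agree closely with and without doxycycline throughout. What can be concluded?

I first wonder whether irradiation could wake the native SMPD3 gene in the controls, which the unirradiated dishes wouldn't correct for. To erase the contrast, though, a methylated, silent promoter would have to approach transgene output while damage is being processed. That is very unlikely after 2 Gy.

What else differs between the arms? Doxycycline itself does, but 100 ng/ml is low, any effect on baseline colony formation divides out with plating efficiency, and the empty-vector cells would reveal an interaction with radiation.

I also notice that induction is confirmed more than a day before irradiation. If doxycycline stays in the medium, that is fine. If it is removed, expression will decline, although residual drug and protein should soften the fall. I would keep it present through erlotinib treatment and plating, or otherwise check the spare well at irradiation.

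With expression maintained, I would conclude that inducing SMPD3 has no appreciable effect on clonogenic survival after a single 2 Gy dose in DOK or SCC-25, with or without erlotinib pretreatment. That is a meaningful negative within the assay's precision, though it doesn't extend to higher doses or repeated fractions.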